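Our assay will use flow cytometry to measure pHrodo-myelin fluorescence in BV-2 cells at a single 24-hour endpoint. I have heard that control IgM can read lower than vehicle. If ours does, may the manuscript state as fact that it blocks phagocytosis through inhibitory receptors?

That sentence would turn a possible explanation into a finding. Inhibitory signalling may be responsible, but so may a preservative or contaminant, and dimmer cells could mean less ingestion or less delivery to acidic compartments.

The drop is known for ChromPure Human IgM in imaging assays, so check it by cytometry with vehicle and isotype on every plate. A depressed isotype inflates apparent stimulation whatever the cause. Assess your antibody's stimulation against vehicle and its specificity against isotype, report any drop as reduced fluorescence, and offer receptor signalling only as a possibility.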